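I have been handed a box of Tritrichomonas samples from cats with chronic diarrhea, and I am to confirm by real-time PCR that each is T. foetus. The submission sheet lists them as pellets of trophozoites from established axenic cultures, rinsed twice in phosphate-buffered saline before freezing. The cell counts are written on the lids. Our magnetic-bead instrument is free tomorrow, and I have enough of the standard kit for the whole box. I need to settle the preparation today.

I will put the pellets straight into the kit's lysis buffer and run the normal program. What decides this is the starting material, which is rinsed cells from axenic culture.

Cats, protozoa and a bead instrument did make me think about inhibition. When whole cat feces go directly into such a kit, inhibitors can reach nearly every extract and hide real infections. For that material, I would pilot a wash in 2:1 chloroform:methanol and extract the dried solids. These organisms came from cats, but there is no stool in the tubes, and even the culture medium has been rinsed away. Solvent would add handling and halogenated waste with no fecal inhibitors to remove.

Freezing will have ruptured some cells, so I will add lysis buffer to the entire contents of each tube without pouring anything off. The counts will tell me whether I need to split any lysate to stay within the kit's capacity. I will include an extraction blank, a known positive and our routine internal control, and read the results with the assay's usual criteria.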